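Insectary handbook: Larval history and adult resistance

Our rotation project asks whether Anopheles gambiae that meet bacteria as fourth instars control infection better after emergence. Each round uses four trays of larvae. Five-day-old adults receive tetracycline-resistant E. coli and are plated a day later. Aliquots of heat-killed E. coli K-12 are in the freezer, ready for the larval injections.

Pupation separates the two injections, and killed cells can leave adults essentially unprotected.

1. Inject larvae with fresh, live, tetracycline-sensitive E. coli, about 34,000 colony-forming units in 69 nL, because the stimulus apparently must outlast metamorphosis. Expect adult loads roughly 60–80% lower.
2. Include untreated, sterile-broth, heat-killed and undegradable-microsphere groups, since persistence remains an unproven explanation. Protection from beads but not killed cells supports it.
3. Plate challenged adults on tetracycline to exclude leftover larval bacteria. Plate unchallenged adults without antibiotic to measure that carryover.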